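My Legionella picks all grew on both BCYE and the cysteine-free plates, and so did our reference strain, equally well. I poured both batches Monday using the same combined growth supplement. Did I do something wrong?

Most likely, yes, but it's easily fixed. The combined BCYE growth supplement contains L-cysteine, so using it in both batches made them both complete BCYE. That explains why your reference strain grew equally well on each. Check the ingredients on the vial to confirm.

Repour using the supplement sold specifically as BCYE without cysteine, which still supplies the buffer, iron and alpha-ketoglutarate. Don't simply omit the supplement, because the plates should differ only in cysteine. If you can't get it quickly, use ready-poured cysteine-free plates, or blood agar or nutrient agar, both of which ISO 11731 accepts.

Your picks are still presumptive, since this run neither confirms nor excludes them. Restreak them with a light inoculum, doing the cysteine-free plate first and then BCYE, and avoid lifting any agar, as carryover can support faint growth. Include the reference strain, plus something undemanding such as E. coli to show that the new plates support growth. Incubate at 36°C and read from two days, holding slow growers to five. Legionella should grow only on BCYE, and the E. coli on both.

If anyone is waiting, latex on the growth you already have can give a provisional identification today. Pull or relabel the rest of Monday's cysteine-free batch, and recheck any isolates dismissed because they grew on it.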